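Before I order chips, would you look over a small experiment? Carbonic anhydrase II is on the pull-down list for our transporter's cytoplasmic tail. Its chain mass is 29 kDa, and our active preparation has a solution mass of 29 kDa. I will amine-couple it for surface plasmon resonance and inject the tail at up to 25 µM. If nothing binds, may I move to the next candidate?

Yes. A blank deserves further work when the candidate is a stable assembly of subunits. Chip-bound commercial glutathione S-transferase, a dimer, binds truncated prostacyclin synthase only after a brief pH pulse halves its immobilized signal. Your enzyme's solution mass equals its chain mass, however, so it is a monomer with no subunit to shed.

Run the concentration series you planned and subtract the reference channel and buffer blanks. If the curves are flat, record that you detected no direct binding, lower the hit's priority and start on the next candidate.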